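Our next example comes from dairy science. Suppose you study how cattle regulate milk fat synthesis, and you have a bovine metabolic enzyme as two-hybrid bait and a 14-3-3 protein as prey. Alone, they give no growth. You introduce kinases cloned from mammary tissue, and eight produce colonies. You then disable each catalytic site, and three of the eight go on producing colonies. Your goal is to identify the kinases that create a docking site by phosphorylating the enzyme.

A colony tells you that bait and prey came together often enough to trip a sensitive reporter, but it cannot tell you how. Because 14-3-3 proteins bind many kinases, one kinase may both span the partners and phosphorylate the bait. If spanning them suffices, the disabled version grows too. Throw out those three, and you may throw out exactly what you came for.

So what do you do? First, repeat the yeast test with dead-kinase and empty-prey controls. Eliminate hits that fail to repeat or that grow without prey. Where the dead form works, note that activity is unnecessary in yeast and phosphorylation is undetermined.

Second, check by co-immunoprecipitation whether each kinase, active and dead, associates with the prey. Association makes a bridge plausible while leaving phosphorylation open.

Third, and here the real sorting begins, take every survivor into mammalian cells. Express bait with active kinase, dead kinase or empty vector, and verify comparable expression. Immunoprecipitate the bait, and divide its phosphoprotein stain signal by its total protein signal. You need not know the site.

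Fourth, offer equivalent lysates to immobilized recombinant prey and measure captured bait against input.

Fifth, advance a kinase if its active form exceeds both controls in both assays, beyond the variation among replicates. Its mutant's growth in yeast has no veto. Call negatives "not detected", as one new phosphate can be lost among many.

Sixth, titrate active and dead kinase in a functional assay, here perhaps the enzyme's activity. Begin with candidates that needed catalysis in yeast and do not bind prey, since they are simplest to interpret.

The evidence for this masking is thin, and the bridge is an inference, so compare your own yeast and cell results. Remember also that overexpression yields candidates. You need a non-phosphorylatable mutant to establish the site, purified proteins to show direct action, and perturbation of the endogenous kinase to show physiological relevance.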